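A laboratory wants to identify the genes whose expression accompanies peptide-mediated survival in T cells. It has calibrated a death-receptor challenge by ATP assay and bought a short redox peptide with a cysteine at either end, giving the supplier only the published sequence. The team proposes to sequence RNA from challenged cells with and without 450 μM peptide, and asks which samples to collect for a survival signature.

What must be checked before collecting anything? Compare the certificate's termini with the published methods. Suppliers default to free ends (H-, -OH), whereas the protective peptide may have been capped (Ac-, -NH2).

What would uncapped material probably yield? Expect an injury signature, because terminal-cysteine peptides that protect when capped can severely damage cells when uncapped.

How should the team proceed? Order it acetylated and amidated. Since toxicity evidence is sparse, titrate it alone from 10 to 600 μM. Collect RNA only at doses that leave roughly 90% viability or more and also rescue challenged cells.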